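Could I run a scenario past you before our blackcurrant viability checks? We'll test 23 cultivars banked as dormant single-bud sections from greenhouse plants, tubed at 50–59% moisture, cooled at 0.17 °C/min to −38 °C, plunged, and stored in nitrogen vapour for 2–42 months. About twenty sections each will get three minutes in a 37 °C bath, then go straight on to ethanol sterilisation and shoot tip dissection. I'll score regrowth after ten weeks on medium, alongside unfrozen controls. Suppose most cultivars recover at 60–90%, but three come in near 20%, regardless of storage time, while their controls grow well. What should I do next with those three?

During slow cooling, a bud spends nearly four hours losing cell water to extracellular ice. A well-hardened bud tolerates this and becomes concentrated enough to survive the plunge, whereas a less hardy or wetter one suffers dehydration injury or freezes internally. In nitrogen vapour, almost nothing further happens, which fits the absence of a storage-time effect.

On thawing, the ice melts within minutes and the cells begin taking back their water. Immediate dissection might seem premature, since dormant buds are often given days to rehydrate. That step mainly serves material dried to around 30% moisture, however. These sections were tubed at 50–59%, so their water is still beside the cells, and the excised tip soon lies on moist medium with ten weeks to recover.

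The bud next meets ethanol while its membranes are still recovering, a combination that unfrozen controls never experience. To explain the result, this would have to kill about two-thirds or more of the surviving tips in just three cultivars. Loose or cracked scales could admit some ethanol, but the meristem is normally enclosed, and twenty cultivars reach 60–90% with identical handling. Differences in hardiness or dormancy among greenhouse plants are much more likely. Sampling error is also an inadequate explanation, since 4 of 20 is compatible with roughly 6–44% recovery.

The three should be treated as lots with genuinely poor cryosurvival and banked again. Keep the existing tubes, mother plants and any recovered shoots, since 20% still permits rescue. Check the original collection dates and moisture records, then collect fully dormant, cold-hardened midwinter wood and test a small batch, with and without partial drying at about −5 °C, before committing the rest. If recovery remains below about 40%, bank substantially more sections or switch those cultivars to vitrification of in vitro shoot tips.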